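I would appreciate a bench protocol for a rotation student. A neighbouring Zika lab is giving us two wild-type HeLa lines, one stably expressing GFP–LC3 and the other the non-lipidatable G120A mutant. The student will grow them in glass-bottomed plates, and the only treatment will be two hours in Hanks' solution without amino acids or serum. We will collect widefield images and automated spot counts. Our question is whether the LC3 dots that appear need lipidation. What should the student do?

The student can compare the two lines just as they are. Extra cell lines become necessary when HeLa cells are infected with Zika, dengue or poliovirus, because G120A then looks almost entirely diffuse in wild-type cells even though it forms puncta in ATG5 knockouts. Your only treatment is plain nutrient withdrawal, for which a knockout exposes no additional recruitment. The standard mutant control gives the right answer.

1. Seed both lines on the same plate, with fed and starvation wells for each. Aim for subconfluent cultures, and supply fresh medium beforehand so that the controls are well fed.

2. Compare GFP brightness between the lines. Choose a moderate intensity range that both share, since very bright cells can contain reporter aggregates.

3. Rinse the starvation wells thoroughly with warm Hanks' solution and leave them in it for two hours. Give the fed wells the same number of rinses with complete medium.

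4. Fix all wells together in 4% paraformaldehyde for 15 minutes, wash them, and stain the nuclei.

5. Select fields in the nuclear channel so that the dots cannot influence the choice. Keep the GFP exposure constant across the plate.

6. Count spots per cell with a single set of size and intensity limits. Inspect several overlays to make sure the software is marking real spots.

7. Calculate each line's response as its starved mean minus its own fed mean.

8. Repeat with fresh cultures on at least three days, and compare the responses using each day as one replicate.

The normal reporter should show a clear increase, and the mutant should show little or none. With that outcome, the student should write up the dots as lipidation-dependent.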